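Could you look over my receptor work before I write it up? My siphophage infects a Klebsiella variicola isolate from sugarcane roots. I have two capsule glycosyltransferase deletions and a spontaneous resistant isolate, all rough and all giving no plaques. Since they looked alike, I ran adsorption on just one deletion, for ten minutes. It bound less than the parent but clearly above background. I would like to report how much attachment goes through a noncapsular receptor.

Bring the other two mutants back in, because your estimate could shift about tenfold with the strain you pick. Some rough mutants retain long polysaccharide and slowly capture most of the phage, whereas others barely bind. Reports vary between laboratories, so test whether yours differ.

1. Match cell densities and sample all three at 10, 30 and 60 minutes. Sample the parent only before its first burst. Calculate percent bound as 100 × (1 − free titre / cell-free titre at that time).
2. Make hot phenol–water extracts from roughly 10⁹ CFU per strain. Clear protein and nucleic acid, precipitate with ethanol, remove LPS by ultracentrifugation and dialyse.
3. Compare polymer sizes by 12% SDS-PAGE with alcian blue, and silver-stain LPS separately. Total sugar can mislead because LPS may rise as capsule falls.
4. Put the curves beside the gel. Rising adsorption confined to mutants with large polymer points to leftover polysaccharide, which you should identify with a specific depolymerase. Adsorption without detectable polymer justifies pursuing another receptor.

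Until then, write that adsorption was reduced and residual capsular material has not been excluded.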